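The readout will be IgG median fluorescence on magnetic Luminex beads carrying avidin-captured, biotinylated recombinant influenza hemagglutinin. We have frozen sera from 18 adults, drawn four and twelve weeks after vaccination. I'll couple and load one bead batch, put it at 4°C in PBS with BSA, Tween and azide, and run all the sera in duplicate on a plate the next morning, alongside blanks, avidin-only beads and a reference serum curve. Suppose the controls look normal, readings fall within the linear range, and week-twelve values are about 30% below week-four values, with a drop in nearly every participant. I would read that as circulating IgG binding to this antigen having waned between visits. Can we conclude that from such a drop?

Real waning would give lower week-twelve readings in nearly everyone, so the issue is whether unchanged sera could give the same pattern with normal controls.

The beads might lose antigen overnight, or the hemagglutinin might partly change conformation. However, avidin holds biotin extremely tightly at 4°C, and both visits meet the same bead batch on the same morning. Deterioration could alter sensitivity or the epitopes displayed, but it could not make identical sera read differently. Biotin in the sera is also a poor explanation, since it should displace very little preloaded antigen during an incubation.

The samples do differ in age. Yet IgG is stable when frozen, and the week-four sera have been stored longer, so gradual damage would tend to hide a decline. Competition from vaccine-induced IgM should likewise suppress the earlier reading more. A change in nonspecific or anti-avidin binding would appear on the avidin-only beads, while readings within the linear range argue against saturation or background distorting the comparison.

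That leaves the run itself. The sera occupy 72 wells and fit on one plate with the controls, which removes variation between plates. A position or timing effect would have to track the visit and reach about 30% while leaving the duplicates and reference curve looking normal, which is a strained explanation for a bead assay with no enzymatic development step. Random pipetting error would not push nearly all 18 pairs in one direction.

Finally, fluorescence reflects both antibody abundance and affinity, so a 30% fall need not mean 30% less antibody or protection. The proposed claim concerns only IgG binding to this antigen, which is what the assay measures.

I would run the experiment as planned and, given that result, accept that circulating IgG binding to this hemagglutinin waned between weeks four and twelve.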